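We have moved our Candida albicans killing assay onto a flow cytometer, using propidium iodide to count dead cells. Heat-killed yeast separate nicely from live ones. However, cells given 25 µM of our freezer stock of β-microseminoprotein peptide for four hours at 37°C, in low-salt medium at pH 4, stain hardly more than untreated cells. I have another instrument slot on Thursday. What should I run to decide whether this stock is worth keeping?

Most people would raise the dose or adjust the gates, then reorder if nothing changed. None of that distinguishes ruined peptide from inhibited peptide. Frozen stocks can lose their effect reversibly, probably through trace calcium that remains bound at pH 4, and a cytometer is misled just as colony counts are.

On Thursday, repeat your two samples in replicate and add two more. One gets peptide preincubated with EDTA, both at 25 µM final, and the other gets only 25 µM EDTA. You need the latter because chelation might affect survival or dye uptake. Include an active batch of the same sequence with EDTA too.

Count unstained cells per unit volume. Recoverable killing, in percent, is 100 × (1 − live count with peptide plus EDTA / live count with EDTA only). Plate some of each sample to verify that staining reflects death.

If activity returns, keep the stock and note its EDTA requirement. Full recovery isn't guaranteed. If it doesn't return, repeat with twice the EDTA and a matching control before giving up.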